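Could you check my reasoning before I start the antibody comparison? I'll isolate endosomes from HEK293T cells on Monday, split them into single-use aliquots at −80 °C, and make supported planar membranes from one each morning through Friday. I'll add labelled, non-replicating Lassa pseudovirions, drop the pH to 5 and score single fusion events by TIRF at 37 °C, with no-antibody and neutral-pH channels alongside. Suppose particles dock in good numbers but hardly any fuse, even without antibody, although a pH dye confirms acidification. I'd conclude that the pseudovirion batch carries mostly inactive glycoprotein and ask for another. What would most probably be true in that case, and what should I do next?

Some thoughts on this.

Docking without fusion could reflect either partner, and docking itself says little about competence, since particles can stick to a membrane that cannot support fusion. The dye rules out failed acidification, and the antibody-free channel rules out neutralisation. A pH of 5 at 37 °C should be suitable for Lassa glycoprotein when functional LAMP1 is available, and HEK293T cells supply LAMP1, so the cell source doesn't worry me much.

Inactive glycoprotein is possible, but nothing described independently implicates that batch. Meanwhile, every target membrane comes from one endosome preparation that has been frozen and thawed. Single-use aliquots avoid repeated cycles, but they don't avoid the first one. Freezing can rupture vesicles, aggregate proteins and disturb membrane sidedness. That matters here because the virus needs the luminal face, with accessible LAMP1 and suitable lipids, presented on the supported membrane. Damaged endosomes could still produce a convincing surface that binds particles yet fuses poorly.

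All five mornings would share that defect, so consistent failure would look like a bad virus batch, and the neutral-pH channel could not distinguish the two. Orientation could also go wrong during membrane formation regardless of storage, but freezing is the most obvious avoidable step.

My leading explanation is therefore that the frozen endosomes yield membranes with poor fusion competence. I hold that with moderate confidence, as some membrane preparations tolerate freezing well.

Before requesting new particles, I would test the existing batch on membranes made from freshly isolated, never-frozen endosomes, alongside a frozen and thawed portion of the same preparation. I would also check those particles in an ordinary cell entry assay. If fresh membranes restore fusion, I would schedule the antibody comparison around fresh isolations. I would replace the pseudovirions only if they failed both on fresh membranes and in cells.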